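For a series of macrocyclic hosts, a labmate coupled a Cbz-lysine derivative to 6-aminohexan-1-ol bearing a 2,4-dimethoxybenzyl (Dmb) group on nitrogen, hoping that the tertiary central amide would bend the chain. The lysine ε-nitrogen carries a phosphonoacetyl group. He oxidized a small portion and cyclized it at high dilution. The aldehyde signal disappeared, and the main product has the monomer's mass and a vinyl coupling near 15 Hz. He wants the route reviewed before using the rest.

His route is sound, and he should continue with it.

Dmb on a central amide becomes a concern in the 12-membered lactams made from 1,2-amino alcohols. Oxidation there leaves the substituted nitrogen directly on the aldehyde's α-carbon, and closure can fail, probably because the phosphonate cannot get past the bulky group. The remedy in that setting is to put Dmb on the lysine ε-nitrogen before phosphonoacetylation.

He used 6-aminohexan-1-ol, however, so five methylene groups separate the nitrogen from the aldehyde group. His Dmb can influence the shape of the chain without crowding the carbon under attack. His observations agree with this, since the aldehyde is consumed, the mass fits a single closed chain and the coupling indicates an E-alkene. Moving Dmb would mean rebuilding the precursor to relieve hindrance that it does not have.

He should oxidize the remaining alcohol and add it slowly to the cyclization mixture, keeping the same dilution. The usual NMR and mass checks on the larger batch will be enough.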